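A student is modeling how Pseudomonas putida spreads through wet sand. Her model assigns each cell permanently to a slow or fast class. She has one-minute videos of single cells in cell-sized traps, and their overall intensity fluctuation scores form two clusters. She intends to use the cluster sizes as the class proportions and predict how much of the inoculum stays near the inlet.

**1. Why might she predict too much retention?**

Trapped swimmers can pass through long slow spells. Her lower cluster may therefore include capable cells, which the model would keep slow forever. Replication cannot expose this.

**2. How should she estimate the slow class?**

She should plot each cell's intensity standard deviation in sliding 5-second windows, divided by that of an empty trap. If the pooled values, with cells weighted equally, are bimodal, the crossing of two fitted, weighted Gaussians sets a threshold. Each cell's share of windows below it is q. Using untested starting cutoffs, cells are persistently slow above 0.9, persistently fast below 0.1, and switching otherwise. Only the first group is a candidate for her permanent slow class. Mean q measures time spent slow.

**3. What must she check before predicting retention?**

She should truncate the videos. If the persistently slow fraction keeps dropping with duration, it is an upper bound, and she should film longer. She also needs unconfined tracking to assign swimming speeds, and switching in sand pores may differ from switching in traps.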